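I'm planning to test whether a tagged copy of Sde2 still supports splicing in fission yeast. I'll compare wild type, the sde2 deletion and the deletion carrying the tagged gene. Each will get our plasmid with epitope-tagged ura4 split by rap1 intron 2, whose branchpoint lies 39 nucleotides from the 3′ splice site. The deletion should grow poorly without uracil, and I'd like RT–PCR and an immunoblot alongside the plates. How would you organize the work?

Put that one rap1 intron 2 plasmid into all three strains and use it for all three assays.

Separate constructs are needed when a reporter distinguishes strains on plates but gives so little spliced product, even in wild type, that a blot hardly shows the difference. That happens with some long branchpoint spacings, so your 39 nucleotides might catch a reader's eye. Spacing alone does not predict output, however, and rap1 intron 2 separates wild type from the sde2 deletion by growth, RT–PCR and immunoblot. Those are exactly the comparisons you need.

1. Pick several independent transformants of each strain. Grow them with uracil while selecting for the plasmid's other marker, so that growth does not yet depend on splicing the reporter.

2. Harvest in log phase and divide each culture into portions for spotting, RNA and protein. All three measurements will then describe the same cells.

3. Wash the spotting portions, match their densities and spot fivefold dilutions on plates with and without uracil. Incubate at 30°C and read the plates lacking uracil after three days. The plates with uracil show any general growth difference.

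4. Treat the RNA with DNase and run RT–PCR with primers in the flanking exons, so that spliced and unspliced products differ in size. Include reactions without reverse transcriptase, since plasmid DNA gives a product of the unspliced size.

5. Load equal amounts of total protein, probe for the reporter's tag and normalize the full-length band to a loading control. Use an exposure at which wild type is unsaturated.

6. For each assay, place the tagged strain relative to wild type and the deletion from the same run.

If the tagged strain resembles wild type throughout, conclude that tagged Sde2 supports splicing of this intron. If it falls between the controls, report partial function, and if it matches the deletion, try the tag in another position.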